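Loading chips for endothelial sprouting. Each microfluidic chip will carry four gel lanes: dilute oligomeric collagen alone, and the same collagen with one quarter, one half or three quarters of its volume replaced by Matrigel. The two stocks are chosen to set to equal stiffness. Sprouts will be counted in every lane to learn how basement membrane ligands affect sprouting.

1. Write down the stiffness difference you can accept between lanes, because a non-significant test cannot demonstrate a match.
2. Before loading chips, measure the storage modulus, G′, of both stocks and all three mixtures. Equal stocks do not ensure equal lanes: dilute pig skin oligomeric collagen gives softer gels at one half and three quarters Matrigel. Evidence at one quarter is thin, and other formulations need their own check.
3. Gel triplicates on a rheometer for 30 minutes at culture temperature, then read at 1 Hz and 1% strain. Use the same Matrigel lot as in the chips, since lots vary.
4. If a mixture is too soft, try a stronger collagen stock that keeps final collagen constant. Measure again, because the Matrigel remains diluted and the adjustment may fail.
5. Image the gels by confocal reflection, since fibrils can differ even when G′ agrees.
6. Record lanes as matched only if they meet your limit. Otherwise reformulate and retest, or report the sprout counts as confounded by stiffness.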